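An exposure that is too strong or too long can disable the cells on which an experiment relies. Hydroxyurea is used to pause stem-cell division in liver flukes, but after prolonged high doses division fails to restart within days, possibly because the cells die. Genuine stem-cell genes then fail a rebound test.

Yeast tolerate sorbitol, yet often die when it comes with mating pheromone, for reasons unknown. Their reporters stop, which is misread as one pathway shutting out another. Both designs count on cells that may be gone.

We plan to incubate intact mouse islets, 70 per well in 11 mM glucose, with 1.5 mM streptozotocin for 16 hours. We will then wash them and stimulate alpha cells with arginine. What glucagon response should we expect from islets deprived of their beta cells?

This design also needs survivors after a severe treatment, and dead cells mimic suppressed ones. Alpha cells occupy the position of the stem cells and yeast, so a flat response would falsely suggest that they require beta cells.

Expect little stimulated release. Although 1 mM selectively depletes beta cells, 1.5 mM kills nearly all islet cells, by an unresolved route. Confirm the window locally.

1. Treat with vehicle or 0.5, 1.0 or 1.5 mM fresh streptozotocin for 16 hours.
2. Count living beta, living non-beta and dead cells by flow cytometry, including those in the supernatant.
3. Measure glucagon at a dose that reduces beta-cell survival and keeps non-beta survival close to vehicle.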